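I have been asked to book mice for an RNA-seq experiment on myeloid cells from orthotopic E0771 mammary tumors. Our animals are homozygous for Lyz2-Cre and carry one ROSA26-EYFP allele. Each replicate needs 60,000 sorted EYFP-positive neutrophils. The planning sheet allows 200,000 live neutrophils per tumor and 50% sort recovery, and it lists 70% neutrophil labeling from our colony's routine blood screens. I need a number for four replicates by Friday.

I should budget for only about 20% of tumor neutrophils being labeled. Lyz2-Cre labeling can be far lower inside a tumor than in healthy blood, even with two Cre copies. For tumor monocytes, macrophages and CD11b+ dendritic cells, I would assume half.

Yield per mouse is live target cells × labeled fraction × sort recovery, so I get 200,000 × 0.2 × 0.5 = 20,000. That means three mice per replicate and twelve overall. The blood figure would have had me book just four.

These starting fractions rest on one model and one reporter, and other labs' results are mixed, so I will replace them with pilot values from our harvest day. I will gate by surface markers first, then score EYFP against a Cre-negative tumor-bearing mouse. I will take blood and lung too. Lung neutrophils should label better, and almost complete alveolar macrophage labeling would show that the driver and reporter work.

I must also ask whether we really want all tumor neutrophils. If so, we should sort on surface markers alone, because the labeled minority may be unrepresentative.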